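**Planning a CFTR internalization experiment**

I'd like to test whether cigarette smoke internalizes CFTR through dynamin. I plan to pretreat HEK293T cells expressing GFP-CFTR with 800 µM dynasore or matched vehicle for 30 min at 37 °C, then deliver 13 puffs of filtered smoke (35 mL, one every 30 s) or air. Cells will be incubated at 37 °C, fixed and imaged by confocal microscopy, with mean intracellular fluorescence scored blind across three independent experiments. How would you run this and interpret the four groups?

The obvious reading is that vehicle plus air gives the baseline, vehicle plus smoke shows internalization, and dynasore plus air shows the drug's own effect. If smoke raises intracellular fluorescence with vehicle but much less with dynasore, you would conclude that internalization requires dynamin.

What could undo this is the concentration. Dynasore is normally used at about 80 µM, and its half-maximal inhibitory concentration is roughly 15 µM, so 800 µM is ten times the usual working dose. Even at ordinary doses it affects membrane cholesterol and actin independently of dynamin. At 800 µM, precipitation and cell injury become serious possibilities, and HEK293T cells readily round up or detach. An injured cell could fail to internalize CFTR for many reasons, while rounding could itself alter the intracellular fluorescence you measure. Matched vehicle controls only for the solvent. Dynasore plus air would reveal gross damage, but cannot show whether apparently intact cells have lost their response to smoke nonspecifically.

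Check first whether 800 is a transcription error. I would use 80 µM, ideally alongside 20 and 40 µM, for 30 minutes in serum-free medium, because serum proteins bind the drug. Keep it present during exposure and a fixed incubation, such as 60 minutes, since inhibition reverses on washout. Confirm that transferrin uptake is blocked and that cells remain viable with smoke and drug together. Then compare the smoke-minus-air difference between vehicle and dynasore, using the three experiment means as replicates. Dominant-negative dynamin K44A would provide an independent test.

As planned, a block at 800 µM would not establish dynamin dependence. That conclusion holds if the smoke response is suppressed at around 80 µM in healthy cells, particularly if K44A does the same.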